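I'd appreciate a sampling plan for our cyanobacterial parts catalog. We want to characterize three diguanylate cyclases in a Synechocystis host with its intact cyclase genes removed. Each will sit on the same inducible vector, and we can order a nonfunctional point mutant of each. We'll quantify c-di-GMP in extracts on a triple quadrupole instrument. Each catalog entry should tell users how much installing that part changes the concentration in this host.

Plan on eight strains. Six are your host carrying each cyclase or its mutant. The seventh is the host with empty vector, and the eighth is wild type with empty vector.

The seventh matters most to your catalog. It is tempting to score each part against its own mutant, but an inactive cyclase can move the pool. Cultured Shigella flexneri deprived of its intact cyclases retains about the wild-type concentration with empty vector, and loses detectable c-di-GMP when a dead cyclase is expressed. This remains unexplained. Such a drop would make a part look stronger than it is. It hasn't been established in cyanobacteria, and results aren't consistent from lab to lab, so let your own host settle it.

Grow replicate cultures of all eight side by side, matching light, medium, antibiotic, induction and harvest stage. Extract and normalize them identically. Find the instrument's detection limit in your extract, and carry each nondetect forward as an upper bound. Don't substitute a small number to obtain a fold change.

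For each part, calculate active minus empty vector, which is the net change a user would see. Next calculate mutant minus empty vector, which is the effect of producing inactive protein. Finally, compare active with mutant to see whether the outcome depends on catalysis. Use wild type to judge how far the deletions themselves lowered the pool.

Verify the pattern by a second method, such as a riboswitch reporter. If the entries will also describe aggregation or phototaxis, include both controls in those assays.

Decide on the reference part by part. When mutant and empty vector give the same detectable value, either is valid for that growth condition. When both fall below the limit, list the limit and say that their difference is undetermined. When they differ, list both and rate the part against empty vector.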